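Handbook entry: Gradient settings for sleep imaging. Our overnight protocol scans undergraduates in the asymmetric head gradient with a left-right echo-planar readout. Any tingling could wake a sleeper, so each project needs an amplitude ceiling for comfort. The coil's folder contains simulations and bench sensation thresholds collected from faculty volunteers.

1. Remeasure left-right thresholds inside the scanner. Facial sensation can start far below bench and simulated values, even if other axes roughly agree.
2. Test 20–30 people of student age, because older volunteers inflate this threshold particularly.
3. Confirm deepest working insertion in the RF coil by locating the glabella on images. One centimeter footward can add roughly 20 mT/m.
4. Retest 2 and 4 cm outward, since that figure is known for only one coil.
5. Keep the ceiling well below the median, where half would feel tingling.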